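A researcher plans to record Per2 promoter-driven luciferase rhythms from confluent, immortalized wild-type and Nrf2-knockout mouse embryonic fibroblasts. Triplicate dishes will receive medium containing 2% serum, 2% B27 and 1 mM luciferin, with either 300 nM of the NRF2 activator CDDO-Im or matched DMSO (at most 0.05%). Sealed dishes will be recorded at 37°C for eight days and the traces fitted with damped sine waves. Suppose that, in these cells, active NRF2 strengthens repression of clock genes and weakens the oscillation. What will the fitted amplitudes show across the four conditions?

CDDO-Im should lower the amplitude in wild-type cells relative to DMSO, while treated and untreated knockout cells should be similar to each other. The drug stabilises NRF2 by inhibiting KEAP1, strengthening clock gene repression only where NRF2 is present. Untreated knockouts need not match untreated wild-type cells, since basal NRF2 activity and reporter expression can differ, so compare each line with its own vehicle control.

Eight days of drug exposure could conceivably flatten rhythms by harming cells. However, knockouts receive the same dose and have weaker defences against electrophiles, so general toxicity should affect them at least as much. An amplitude drop confined to wild-type cells therefore indicates NRF2-dependent weakening of the oscillation.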